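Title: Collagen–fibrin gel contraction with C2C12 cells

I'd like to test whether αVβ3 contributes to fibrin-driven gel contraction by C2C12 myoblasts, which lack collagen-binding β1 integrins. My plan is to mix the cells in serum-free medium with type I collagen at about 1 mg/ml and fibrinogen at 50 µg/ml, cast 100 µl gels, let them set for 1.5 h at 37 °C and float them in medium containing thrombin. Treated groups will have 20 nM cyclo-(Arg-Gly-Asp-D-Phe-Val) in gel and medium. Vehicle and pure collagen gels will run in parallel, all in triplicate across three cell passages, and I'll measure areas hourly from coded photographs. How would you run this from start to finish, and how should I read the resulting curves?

These cells grip collagen poorly, so fibrin should supply the attachment they need to pull on the gel. Dying cells would also pull less, but 20 nM is a very low dose for this peptide, which is routinely used on cells at micromolar concentrations. Toxicity is therefore an unlikely explanation for any inhibition.

Harvest subconfluent cells, wash out the serum and divide one suspension among all groups. Preincubate with peptide or vehicle for about 15 minutes. Neutralise the collagen on ice, add fibrinogen and cells at a fixed density, and cast 100 µl into albumin-blocked wells. After 1.5 h at 37 °C, release the gels into the same thrombin medium for every group, including pure collagen, with peptide or vehicle as appropriate. Photograph them with a scale immediately and then hourly, adding a 24 h endpoint.

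Express each area as a percentage of its starting value before decoding. Average the triplicates within each passage, giving three independent replicates, and compare the area under the curves, paired by passage.

Expect pure collagen to change little and vehicle-treated mixed gels to shrink steadily. The gap between them is the fibrin-dependent contraction. An unchanged peptide curve would mean that this dose reveals no contribution, without excluding one. If the peptide consistently slows contraction and shifts the curve towards pure collagen, even partly, read that as support for αVβ3 contributing to fibrin-driven contraction.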